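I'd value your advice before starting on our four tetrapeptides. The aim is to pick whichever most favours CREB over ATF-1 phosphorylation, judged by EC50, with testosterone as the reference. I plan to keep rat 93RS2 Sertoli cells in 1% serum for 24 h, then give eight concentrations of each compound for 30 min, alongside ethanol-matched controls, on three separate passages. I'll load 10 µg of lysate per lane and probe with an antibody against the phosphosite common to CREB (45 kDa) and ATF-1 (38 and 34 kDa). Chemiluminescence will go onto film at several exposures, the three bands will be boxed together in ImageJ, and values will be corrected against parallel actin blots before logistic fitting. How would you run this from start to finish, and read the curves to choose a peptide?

The antibody sees the same phosphosite on both proteins, so only band position tells CREB from ATF-1. Boxing all three bands together gives one blended curve, weighted towards the stronger response. A CREB-selective peptide and an ATF-1-selective one could then have identical EC50s, so you couldn't choose between them.

Keep your serum reduction, doses, timing, controls and three passages. Lyse with phosphatase inhibitors and run the gels far enough to separate 45 from 38 kDa cleanly. Box each band separately, combining the two ATF-1 bands only if they track together. For each band, use one unsaturated exposure across the whole dose series. Subtract background, correct for actin and express the values relative to vehicle.

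Then fit CREB and ATF-1 separately for each passage, and calculate EC50(ATF-1)/EC50(CREB), averaging on a log scale. Values above one favour CREB. If ATF-1 never plateaus, report a bound. Choose the peptide with the largest reproducible ratio and a substantial CREB response, and compare that ratio with testosterone's.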